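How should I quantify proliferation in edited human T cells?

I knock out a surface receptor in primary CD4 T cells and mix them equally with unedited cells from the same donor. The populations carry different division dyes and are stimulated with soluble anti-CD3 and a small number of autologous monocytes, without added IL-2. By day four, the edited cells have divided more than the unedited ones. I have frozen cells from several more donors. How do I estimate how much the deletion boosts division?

First find out which population changed. Both depend on the same scarce monocytes and IL-2. If edited cells capture more, their neighbors may divide less, producing a large gap with little gain in the knockout.

1. For each donor, set up knockout:reference and control-edited:reference cultures side by side. Draw the unedited reference from one preparation, and match dye assignments, ratio, density and stimulation. Replicate both mixes equally, because the decisive comparisons are between cultures.

2. Measure the highly divided fraction within each population. A ratio or share of the well cannot distinguish one side's gain from the other's loss.

3. Plot all four populations. Call the knockout mean K, its partner's mean Rk, the control-edited mean C, and its partner's mean Rc.

4. Estimate K − C, the knockout's change under competition, and Rk − Rc, the change in its neighbors. These two comparisons matter most. Average replicate wells, calculate the differences for each donor, and obtain confidence intervals across donors.

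5. Estimate the corrected gap, (K − Rk) − (C − Rc), with its interval. It suffices for relative fitness. However, it equals the knockout's change minus the neighbors' change, so it answers your question only if the neighbors were unaffected.

6. Confirm that C and Rc are similar, since editing or dyes can affect division, and check that any reference shift recurs across experiments. Call the reference stable only if the interval for Rk − Rc excludes a meaningful share of the gap. A nonsignificant test is insufficient.

7. Raise the knockout fraction to see whether the shift grows. Also compare unmixed cultures to learn whether the phenotype requires competitors.

The evidence behind this advice concerns one receptor in mouse B cells, so let your controls establish the size and direction of any shift. For now, say that edited cells divide more than competing unedited cells, without claiming intrinsic enhancement.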